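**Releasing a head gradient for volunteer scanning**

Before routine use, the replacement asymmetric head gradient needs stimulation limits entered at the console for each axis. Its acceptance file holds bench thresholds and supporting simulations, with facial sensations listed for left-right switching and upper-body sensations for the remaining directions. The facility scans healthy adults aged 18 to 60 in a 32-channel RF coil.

1. Measure left-right thresholds in the scanner first. They can fall well short of bench and simulated values even when other directions agree.
2. Enroll 20–30 people covering our ages, including the youngest, because this threshold increases markedly with age.
3. Confirm deepest routine insertion in the RF coil on localizers, because each centimeter footward may add roughly 20 mT/m.
4. Ramp to first sensation at several rise times. Repeat 2 and 4 cm footward, since that slope is a single-coil estimate.
5. Set limits below the median for young, fully inserted participants, who tend to feel stimulation soonest.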